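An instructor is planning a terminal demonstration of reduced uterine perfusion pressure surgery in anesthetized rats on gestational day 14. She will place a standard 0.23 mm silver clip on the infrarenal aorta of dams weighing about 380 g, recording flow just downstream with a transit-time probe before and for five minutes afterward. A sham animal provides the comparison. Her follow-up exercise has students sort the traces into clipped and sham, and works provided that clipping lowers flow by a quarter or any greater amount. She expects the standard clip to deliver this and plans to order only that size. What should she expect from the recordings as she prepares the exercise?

The familiar flow reduction in this model, roughly 40 percent, is associated with rats appreciably lighter than 380 g, so I first wonder whether the same clip suits these dams. A silver clip sets a fixed gap. A heavier rat should have a somewhat wider aorta, with more wall to fit into that gap and more flow to push through it. The same clip should therefore produce a similar or tighter relative narrowing. Since resistance climbs steeply as the lumen closes, the fall could exceed the usual figure.

Would that hurt her? In a survival study I would worry about hindlimb ischemia and fetal loss. Here the animals remain anesthetized, recording lasts five minutes, and the exercise accepts any reduction of a quarter or more. Even a nearly flat trace would sort correctly, so the likely size mismatch works in her favor.

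Next I consider what might make the fall too small. The full operation also clips the ovarian vessels, because they can compensate for lost uterine supply. But she is measuring aortic flow immediately below the clip, and blood reaching the uterus by the ovarian route bypasses her probe. Collateral growth takes far longer than five minutes. Downstream vasodilation could restore a little flow, though I doubt it could overcome so tight a fixed narrowing. Anesthesia and handling may shift the baseline, but each animal has its own preclip recording and the sham shows what handling alone does.

I am fairly confident that she will see a prompt, sustained drop of more than a quarter in clipped animals, possibly much more, while the sham stays near baseline. She can order only the standard size and prepare the exercise as planned.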